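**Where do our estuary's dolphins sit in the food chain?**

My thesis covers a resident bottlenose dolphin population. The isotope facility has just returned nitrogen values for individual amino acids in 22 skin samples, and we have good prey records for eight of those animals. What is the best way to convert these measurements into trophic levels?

**Accepted answer:** Most people begin with glutamic acid minus phenylalanine, but in cetaceans those separate less per feeding step than the standard equation expects, so estimates fall short. Try proline instead, with TP = 1 + (Pro − Phe − 3.1)/4.5.

This suits Norwegian killer whale skin, yet results elsewhere conflict and can invert species rankings. Trust it only if your eight documented dolphins score about one above their prey's diet-weighted mean. Even then, compare only skin from your residents. To explore small feeding differences, cluster animals across many amino acids rather than falling back on threonine.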